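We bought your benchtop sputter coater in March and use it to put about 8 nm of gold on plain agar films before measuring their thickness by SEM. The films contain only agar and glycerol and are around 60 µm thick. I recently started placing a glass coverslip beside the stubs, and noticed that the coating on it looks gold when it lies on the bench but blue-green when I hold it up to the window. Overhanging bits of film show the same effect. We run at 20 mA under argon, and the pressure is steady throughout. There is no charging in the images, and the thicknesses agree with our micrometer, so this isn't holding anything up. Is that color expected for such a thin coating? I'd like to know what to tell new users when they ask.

Yes, that color is just what you'd expect from about 8 nm of gold, and nothing needs adjusting.

On the bench, you mainly see reflected light, and gold reflects yellow and red well. Against the window, you see light that has passed through the coating, which is thin enough to be partly transparent. Gold absorbs violet and much of the blue, so with the red and yellow also weakened, what gets through looks blue-green. At this thickness, sputtered gold is also often a network of tiny, partly joined islands. These absorb additional orange and red light through plasmon resonance, which strengthens the tint. The overhanging agar does the same because, like the glass, it is a transparent support.

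For new users, you could say: "Very thin gold reflects yellow and red light and lets blue-green through, so it looks gold on the bench and blue-green against a window. That's normal."

Your coverslip also makes a handy check on each run. Keep a dated one from a good run in a covered dish, since gold wipes off glass easily, and label it with the current, time and pressure. Put a fresh one in the same position each time and compare the two against the same light:

- A matching color and darkness means the coating is about the same as usual.
- A paler, pink or purple tint usually means a thinner coat with more separated islands. Check the time and current, and add a short second coat if the sample charges.
- A darker, greener tint with a more mirror-like reflection means a thicker coat.

Treat this as a rough guide, and compare glass with glass, because the shade also depends on the surface underneath. If anyone wonders whether the gold affects your measurement, 8 nm is only about 0.01% of a 60 µm film, so no correction is needed.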